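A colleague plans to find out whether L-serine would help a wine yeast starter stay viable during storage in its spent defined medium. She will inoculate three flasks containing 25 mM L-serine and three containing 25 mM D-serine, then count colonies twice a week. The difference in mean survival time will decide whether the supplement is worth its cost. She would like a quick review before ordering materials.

Using the mirror-image amino acid as the sole baseline is common, but any benefit it gives gets subtracted from the answer. In the laboratory strain BY4741, in synthetic complete medium with 2% glucose, D-serine prolongs survival at 10–30 mM while having no effect at 5 mM. That is reason to check her wine strain, since she could otherwise reject a worthwhile supplement.

She should add triplicate flasks with no supplement and with 25 mM sorbitol, plus each isomer at 5 mM to look for an effect specific to L-serine. All should be dosed at inoculation, aged in one batch and compared by mean lifespan with confidence intervals.

D-serine qualifies as a negative control if it matches the untreated flasks. A shift that sorbitol reproduces suggests osmolarity, while one that sorbitol does not reproduce suggests D-serine's own activity.

Her report should give D minus untreated as the control's effect and L minus D as the stereospecific advantage. The purchasing decision should rest on the total benefit, L minus untreated.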